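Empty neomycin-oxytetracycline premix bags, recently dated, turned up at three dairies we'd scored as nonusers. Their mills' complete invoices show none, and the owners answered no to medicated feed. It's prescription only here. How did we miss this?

Most likely they bought the premix from their vet, or a distributor filling the prescription, and added it themselves. Neomycin-oxytetracycline typically goes into calves' milk or milk replacer for scours. That purchase never reaches the mill account, and an owner may forget a short course, not consider it medicated feed or not know what the calf feeder adds. Both your checks could therefore miss the same treatment.

Less likely, it came without a prescription from another farm or an online seller, or the bags were brought in empty for reuse.

Photograph the labels, lot numbers and any dispensing stickers, then ask whoever feeds the calves to show you what goes into the milk, how much and when. With the owners' consent, request prescribing and dispensing records from every practice they use, including handwritten prescriptions and older ones still valid. If nothing matches, ask for receipts or trace the lot through the supplier. Keep the conversation neutral, since this may well be properly prescribed.

Reclassify the three if use falls within your study period, and mark them unresolved meanwhile. Check whether the dates on the bags refer to manufacture or dispensing, as treatment could have begun after your survey.

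Then run the veterinary records check on all your dairies, since you may have missed other users and underestimated amounts for known ones. Until then, report your count as a minimum. Next time, ask "Was anything added to milk, feed or water for any age group, including anything from the vet during an outbreak?" and show product photographs.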